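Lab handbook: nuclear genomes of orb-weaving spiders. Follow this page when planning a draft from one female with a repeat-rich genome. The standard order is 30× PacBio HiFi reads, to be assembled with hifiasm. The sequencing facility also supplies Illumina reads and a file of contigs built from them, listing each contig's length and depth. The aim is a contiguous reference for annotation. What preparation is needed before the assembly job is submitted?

Only routine read preparation is needed. Choosing among short-read contigs matters when they serve as anchors for overlapping long reads. In DBG2OLC assemblies of the spider Stegodyphus dumicola from shallow PacBio data, removing contigs that are short or of unusual depth increases length and contiguity. Hifiasm finds overlaps directly between HiFi reads and never opens the facility's contig file, so editing that file cannot affect the result.

1. Check read yield and remove reads containing leftover adapter, because adapter sequence can end up in the assembly.
2. Run hifiasm on the HiFi reads with its usual settings, which are designed for accurate long reads.
3. Convert the primary assembly graph to FASTA, since annotation tools expect that format.
4. Record total length and N50, the length at which pieces that long or longer contain half the assembly, to describe its size and contiguity.
5. Run BUSCO as for any new genome, to report complete and duplicated conserved genes.
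6. Archive the facility's contigs unchanged, and send the HiFi assembly for annotation.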